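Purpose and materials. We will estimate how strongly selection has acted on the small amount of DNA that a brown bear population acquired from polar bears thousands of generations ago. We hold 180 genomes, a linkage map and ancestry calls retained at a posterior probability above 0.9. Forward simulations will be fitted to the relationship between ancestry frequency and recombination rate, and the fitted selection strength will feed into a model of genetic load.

Fitting to small windows could turn caller error into a selection coefficient. Old tracts are easier to detect where recombination is low, which can drive the fine-scale correlation negative. We will therefore generate maps with three callers, using mean posteriors and several thresholds, grid them evenly, and apply maximal overlap Haar wavelets. At each scale, we will correlate coefficients between maps, then with recombination, jackknifing chromosomes. Only scales with consistent results will enter the fit. We expect these to start at several megabases, although shared biases may remain.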